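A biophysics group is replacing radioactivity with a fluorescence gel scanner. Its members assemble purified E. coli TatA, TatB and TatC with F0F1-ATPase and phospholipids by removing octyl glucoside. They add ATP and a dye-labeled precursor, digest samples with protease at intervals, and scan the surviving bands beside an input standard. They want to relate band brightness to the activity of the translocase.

Brightness reflects input multiplied by the fraction transported, so activity equals protected signal divided by loading-corrected input. Cleavage may never follow entry, so include full-length precursor.

Entry also requires the glycolipid MPIase, apparently to recruit precursors. These ingredients supply too little, leaving essentially no transport for any detector to see. Therefore, fuse in liposomes carrying purified MPIase and dioleoylglycerol through three rounds of freezing, thawing and sonication.

Final content equals donor content times the donor's phospholipid share. Reaching 5% of each with four parts proteoliposomes to one part donor thus requires 5% ÷ 0.2, or 25%.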